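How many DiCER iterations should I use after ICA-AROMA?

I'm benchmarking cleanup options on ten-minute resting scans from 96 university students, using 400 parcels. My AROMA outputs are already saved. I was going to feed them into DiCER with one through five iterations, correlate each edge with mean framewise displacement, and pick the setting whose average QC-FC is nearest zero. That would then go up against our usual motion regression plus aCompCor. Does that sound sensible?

Best answer: Go back and regenerate those AROMA outputs about ten times, along with everything after them. Your saved files reflect just one random ICA start. Other starts strip out other components, and DiCER then pushes the results further apart. With about a hundred students, the cohort's average QC-FC can move by something like 0.1, so "nearest zero" may simply mean lucky. That size hasn't been widely checked, but your reruns will tell you yours.

Here is what I would do.

1. Use the same students, preprocessed images and parcels throughout, with identical DiCER options for each candidate.
2. Give each AROMA rerun a new seed and save it. Use clean working directories and compare the components, because a cache or hard-coded seed can hand you ten copies.
3. Within each rerun, extract and regress tissue signals again, fit DiCER anew at each of your five settings, filter, and compute connectivity.
4. Get QC-FC for every rerun and setting. Keep the median absolute value as well as the signed mean, since positive and negative edges can cancel. Don't merge matrices across reruns, or you'll be grading a different pipeline.
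5. Tabulate the mean and the full range. Divide the standard deviation across reruns by the square root of their number, and add reruns until that is well below the gaps you care about.
6. Run aCompCor once, since it's deterministic. If its score is inside a setting's range, say that either can win depending on the run. For sampling error, bootstrap students in a paired fashion on the run-averaged difference.

Neither pinning the seed nor bootstrapping your existing output substitutes for this, as both leave you with the same single draw.

Before choosing, look at preserved signal and the Spearman correlation between QC-FC and parcel distance in each rerun. Extra iterations can make the QC-FC histogram narrower while making distance dependence, stability and behavioral prediction worse. Repeat any downstream analysis across the reruns as well.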